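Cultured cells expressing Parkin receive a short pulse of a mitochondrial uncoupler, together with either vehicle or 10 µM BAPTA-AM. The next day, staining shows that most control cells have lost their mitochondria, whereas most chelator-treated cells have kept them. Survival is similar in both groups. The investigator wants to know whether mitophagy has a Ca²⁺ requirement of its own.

The telling detail is the 10 µM dose, which can be enough to suppress autophagy as a whole.

**1. Why does retention in healthy cells fail to settle the question?**

Mitochondria are destroyed through the same pathway as other autophagic cargo. A living cell with that pathway stalled retains them whether or not any mitophagy-specific step needs Ca²⁺.

**2. How should the concentration be selected?**

Test vehicle and 2.5, 5 and 10 µM, each with and without uncoupler, under the original loading conditions. Give one of each pair of wells 200 nM bafilomycin A1 for about 2 h. Blot for LC3, normalize for loading, and calculate flux as LC3-II with bafilomycin minus LC3-II without it. Score clearance where flux resembles vehicle. For Parkin-expressing RPE1 cells, 5 µM is a reasonable candidate, but the evidence is narrow, so check your own cells.

**3. What if clearance falls only at doses that also lower flux?**

Chelation then cannot demonstrate a specific role. A modest block with preserved flux tells you more than a dramatic block without it.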